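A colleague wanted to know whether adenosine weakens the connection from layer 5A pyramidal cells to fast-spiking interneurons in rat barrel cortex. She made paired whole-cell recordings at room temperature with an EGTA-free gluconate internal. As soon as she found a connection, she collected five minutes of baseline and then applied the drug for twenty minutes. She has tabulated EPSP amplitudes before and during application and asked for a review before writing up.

She should repeat the experiment with the baseline starting 30 minutes after pyramidal break-in. At this synapse, presynaptic dialysis appears to raise release probability even without a chelator. EPSPs nearly double over 20–30 minutes while failures and paired-pulse ratio fall. Her application probably overlapped that rise, which could conceal substantial inhibition.

After waiting, she should collect 50–100 sweeps, confirm that they are flat, and only then add adenosine. Any recording whose access resistance changes by more than 15% should be rejected. Untreated pairs followed for 50 minutes will show the time course on her rig.

The evidence for a presynaptic source is limited, so she should check it by exchanging one partner at a time. She can hold an interneuron for at least 45 minutes and patch a fresh connected pyramidal cell, then do the reverse in separate recordings. Whichever replacement restarts the growth identifies the likely source. Findings from neighbouring synapses cannot settle this, since the equivalent layer 2/3 connection stays stable under the same conditions.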